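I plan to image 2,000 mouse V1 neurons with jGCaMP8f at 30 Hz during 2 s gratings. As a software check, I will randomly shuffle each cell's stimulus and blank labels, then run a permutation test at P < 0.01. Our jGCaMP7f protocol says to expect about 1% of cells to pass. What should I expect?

**Best answer:** You are carrying an expectation between indicators, which can misfire when it depends on a property that differs between them. Microbiologists similarly underestimate bacteria in clear-looking agar by applying broth's visibility threshold, possibly because agar hides more cells.

Amplitude is such a property. In anaesthetized V1 with these settings, jGCaMP8f gives about 0.4 times the jGCaMP7f peak despite larger single-spike signals, probably through both missed peaks and less build-up.

Your labels, however, are shuffled. Smaller signals affect the tested statistic and its permutation distribution alike, leaving the significance level to set the pass rate. Run the check unchanged and expect about 20 cells, give or take chance variation.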